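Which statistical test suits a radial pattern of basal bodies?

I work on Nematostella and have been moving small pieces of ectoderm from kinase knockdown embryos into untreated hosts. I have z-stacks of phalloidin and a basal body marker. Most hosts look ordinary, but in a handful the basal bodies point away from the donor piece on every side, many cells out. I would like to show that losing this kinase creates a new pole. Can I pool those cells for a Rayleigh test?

Best answer: A significant test would leave the cause open. In another cnidarian, Clytia, even control grafts can organise a radial field when they fail to merge with the host, probably through strain or altered adhesion. The evidence is limited and may not transfer to Nematostella, but a pole in only a few hosts makes this the first thing to check.

Shuffle your files, switch off the basal body channel and inspect orthogonal phalloidin views of unsquashed specimens. Compared with unoperated ectoderm, does the piece stick out, form a rosette, or have a smooth edge wrapped in elongated cells? Any yes puts it in a separate group, whose frequency you report by treatment. Score control knockdown grafts identically.

For the remainder, take atan2(Δy, Δx) from apical centroid to basal body, and summarise the oral, lateral and aboral neighbours separately. Use one circular mean per region per embryo, because pooled cells are not independent.

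If poles persist around flush knockdown grafts and controls lack them, you may be right. Confirm that with mosaics made by blastomere injection.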